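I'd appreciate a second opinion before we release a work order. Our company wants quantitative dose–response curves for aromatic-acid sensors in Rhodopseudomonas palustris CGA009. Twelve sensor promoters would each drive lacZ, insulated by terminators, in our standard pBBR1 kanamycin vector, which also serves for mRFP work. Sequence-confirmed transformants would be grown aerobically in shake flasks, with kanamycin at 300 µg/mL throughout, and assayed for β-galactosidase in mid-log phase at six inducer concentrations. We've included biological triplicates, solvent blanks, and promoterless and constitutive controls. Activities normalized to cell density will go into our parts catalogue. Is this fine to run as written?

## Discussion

On its face this is routine. The pBBR1 replicon works in R. palustris, lacZ avoids the pigment interference that complicates fluorescence, and continuous kanamycin should mean that every cell counted carries the reporter.

Could the curves be wrong even with clean controls? They would be if many cells lacked the plasmid. R. palustris is naturally rather tolerant of kanamycin, which is why such a high dose is used, and it grows slowly, so cultures pass through days of incubation. Standard pBBR1 vectors have no dedicated system that I would trust to guarantee inheritance here. Daughters that lose the plasmid could keep growing on inherited resistance enzyme and their own tolerance, contributing turbidity without activity. If induction adds burden, their share could change with promoter and dose, bending the curves. Sequencing the starting transformants would miss this, triplicates could reproduce it, and the constitutive control carries a different burden. Using the vector for mRFP shows that it expresses, but says little about retention. I cannot be sure loss is substantial, but selection alone does not reassure me enough for catalogue values.

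The other concrete risk is that the host eats the inducer. Aerobic growth shuts down the anaerobic benzoyl-CoA route, but CGA009 can still degrade some aromatic acids, including 4-hydroxybenzoate, with oxygen. Low doses could then fall before harvest. Background activity, solvent effects and read-through are already well covered.

I would amend the order with a small pilot containing two checks. First, at harvest, plate uninduced and fully induced cultures of a few strong and weak constructs without antibiotic, and score colonies for the plasmid by PCR. Second, measure the remaining inducer at a low dose of each compound. If both hold steady, run as written. Appreciable plasmid loss would call for single-copy chromosomal reporters, and depletion for a shorter induction.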